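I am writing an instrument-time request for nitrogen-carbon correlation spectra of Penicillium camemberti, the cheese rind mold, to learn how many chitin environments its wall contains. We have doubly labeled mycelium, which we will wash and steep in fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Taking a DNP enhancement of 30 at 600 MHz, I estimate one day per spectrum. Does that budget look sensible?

Your estimate borrows an enhancement that applies to ground mycelium. Steeped hyphae may gain nothing at any soaking time, most likely because the radical stays too far from the wall polymers. Your one day would then become roughly 900. Change the preparation to thorough mortar grinding, for 10–15 minutes, of about 5 mg of moist mycelium in 50 µL of your radical solution. Even then, 30 is provisional for your species. Request a short pilot, measure ε = I(on)/I(off) at 99–105 ppm, and budget (30/ε)² days per spectrum.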